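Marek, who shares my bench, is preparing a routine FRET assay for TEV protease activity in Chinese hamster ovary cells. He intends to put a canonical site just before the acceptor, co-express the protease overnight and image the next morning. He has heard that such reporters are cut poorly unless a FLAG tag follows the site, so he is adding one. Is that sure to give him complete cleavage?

No, but it is the right starting design. In Cerulean–Venus reporters in human cells, the plain site is only partly cut overnight, and methionine at P1′, the position just after the cut, nearly abolishes cleavage. Glycine followed directly by FLAG gives nearly complete cleavage with much less protease plasmid. In hamster cells, he should assume neither success nor failure. Marek should keep the glycine and FLAG and include a no-protease well. If FRET falls to near zero, he can proceed. If much remains, he should compare 0, 100 and 850 ng of protease plasmid, and try moving the site if the highest dose falls short.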